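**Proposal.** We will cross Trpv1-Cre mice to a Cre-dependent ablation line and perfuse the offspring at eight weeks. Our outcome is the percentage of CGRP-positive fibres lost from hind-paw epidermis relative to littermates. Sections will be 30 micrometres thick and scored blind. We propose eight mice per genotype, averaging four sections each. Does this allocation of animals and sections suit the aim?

**Review.** A single gene defines the ablated population, and such definitions can sweep in unrelated cells. That misleads when those cells contribute to the outcome. Embryonic Trpv1 expression does make this driver recombine in back-muscle proprioceptors contacting the median motor column. As these differ from limb proprioceptors, a posture study would need thoracic ganglia, back muscle and median column counts to establish sparing.

Some may well die in these mice. However, the outcome is a direct count of epidermal fibres, and proprioceptors do not end in epidermis. The percentage describes what the cross does to that skin, whatever else it does.

Proceed without extra tissues or cohorts. Treat each mouse as one replicate, sample matching paw regions, and report the loss with its confidence interval.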